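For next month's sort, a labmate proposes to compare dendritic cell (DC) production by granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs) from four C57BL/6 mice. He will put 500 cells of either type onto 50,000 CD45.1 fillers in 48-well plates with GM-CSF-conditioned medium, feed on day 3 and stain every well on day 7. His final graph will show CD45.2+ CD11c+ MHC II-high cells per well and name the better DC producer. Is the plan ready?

The plating is sound, but the calendar needs changing. His graph would catch MDPs near their best and GMPs long before theirs. With these mice and this medium, DC numbers from MDPs top out within seven days, whereas those from GMPs do so only once two weeks have passed. He would be presenting a difference in speed as poor GMP productivity.

He should double the number of plates. One set can be stained on day 7 as intended, giving the MDP yield. The other should have half its medium replaced with fresh GM-CSF medium every three to four days and be stained on day 21, giving the GMP yield. That date works well enough, although the true peak has not been pinned to a day.

Both progenitors belong on both sets of plates. Late GMP-derived DCs are mostly CD32b-positive and early MDP-derived ones mostly negative, but MDP-derived DCs seem to be positive too by day 21, so comparing only the two peaks would mix up age and lineage. I would approve the plan with the extra fortnight of feeding written in.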